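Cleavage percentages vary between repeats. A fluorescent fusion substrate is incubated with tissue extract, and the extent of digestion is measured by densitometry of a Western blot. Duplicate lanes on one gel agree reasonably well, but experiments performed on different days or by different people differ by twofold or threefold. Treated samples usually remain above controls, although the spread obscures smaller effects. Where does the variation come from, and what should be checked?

Agreeing duplicates point to differences in extract activity or sample processing between days. To separate them, run aliquots of one finished digest on every gel. If that reference varies, standardise heating, transfer and background subtraction, and check linearity with a dilution series. Heating matters particularly for red proteins such as mCherry, which split at the chromophore and can mimic digestion. Scanning unheated samples for in-gel fluorescence avoids both this and transfer bias.

If the reference holds steady, look at the reaction. Use single-thaw extract aliquots at matched protein concentration, one substrate batch and fixed timing and temperature, aiming for under 30% cleavage. Calculate product over total signal within each lane, subtract a no-extract blank, and normalise to a pooled extract assayed each day. Free mCherry can blot much more weakly than its fusion, so if that is your product, check the ratio against in-gel fluorescence before calling it percent cleaved.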